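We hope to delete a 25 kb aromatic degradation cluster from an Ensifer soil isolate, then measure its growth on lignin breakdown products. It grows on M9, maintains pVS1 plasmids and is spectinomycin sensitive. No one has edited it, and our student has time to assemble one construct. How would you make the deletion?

With a single construct and an unproven recipient, consider what your method takes for granted. Standard suicide exchange assumes integration before the donor disappears. Without that event, screening harder and counterselecting harder are equally useless. Among the related agrobacteria, some strains give no crossovers, for no established reason. I can only suspect this in Ensifer, but it would cost your student the project.

I'd try a replicating donor, though I am extrapolating from little evidence. Put sacB and eforRed on borderless pVS1, with FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms. Check first that transformants show both colours and are sucrose sensitive. Grow about eight separately overnight without antibiotics, and plate on M9 with spectinomycin and 10% sucrose. Replacements should be green with no red. Restreak those, settle their identity by PCR from outside both arms, and then excise the cassette with Flp.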